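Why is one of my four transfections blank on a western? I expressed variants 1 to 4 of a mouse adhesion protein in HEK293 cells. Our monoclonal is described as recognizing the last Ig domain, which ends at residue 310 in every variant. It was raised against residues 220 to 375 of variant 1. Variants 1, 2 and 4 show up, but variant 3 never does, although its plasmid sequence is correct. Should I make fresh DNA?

A monoclonal can bind anywhere in the material used for immunization, whatever domain appears on the label. Yours included 65 residues past the Ig domain, so variant 3 could be well expressed and simply lack the epitope.

Before making DNA, translate all four inserts. Some may encode identical proteins, since variants can differ only in untranslated regions. Align the distinct products against all of residues 220 to 375, and split that interval wherever the set of variants sharing it changes. Look for a segment present in 1, 2 and 4 but missing from 3. Even tails that end differently can begin with the same stretch.

Then express each protein with a tag that survives processing, including an empty-vector lane. Probe one membrane with your monoclonal and an anti-tag antibody from another species, using two fluorescence channels. A tag-only band for variant 3 means it is made but unrecognized. Confirm with another antibody to a common region, and check the medium if it could be secreted.

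Your segment is then the likely epitope, pending deletion or peptide competition. Folding or modification could also explain the difference.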